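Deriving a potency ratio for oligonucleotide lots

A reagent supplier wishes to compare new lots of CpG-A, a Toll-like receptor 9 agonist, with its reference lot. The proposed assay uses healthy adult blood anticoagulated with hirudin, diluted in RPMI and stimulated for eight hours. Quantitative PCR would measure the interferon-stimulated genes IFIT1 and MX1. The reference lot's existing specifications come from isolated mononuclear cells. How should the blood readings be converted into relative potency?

Most people would fit dose-response curves and divide the reference lot's half-maximal concentration by the new lot's. But each reading equals baseline plus induction, and if induction is zero, neither concentration is defined.

That possibility matters because the related oligonucleotide CpG-C, in healthy adult acid-citrate-dextrose blood at six hours, induces mainly inflammatory genes without the interferon signature it gives in isolated cells. Labs differ on that result, and CpG-A in hirudin might behave either way.

So first test three reference-lot doses in blood and matched mononuclear cells from two or three donors, with medium and R848 controls. At eight hours, require twofold induction of IFIT1 and MX1 over medium, scoring inflammatory IL1B separately. If R848 fails in blood, fix the assay. If CpG-A fails everywhere, check reagent, dose and delivery.

A technician asks, "What causes the loss, and would knowing change our plan?"

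Plasma interactions, citrate, effective dose and timing are all candidates, none established. The pilot measures your actual conditions, so it applies regardless. Calculate the ratio in blood if CpG-A works there, and try mononuclear cells first if only they respond.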